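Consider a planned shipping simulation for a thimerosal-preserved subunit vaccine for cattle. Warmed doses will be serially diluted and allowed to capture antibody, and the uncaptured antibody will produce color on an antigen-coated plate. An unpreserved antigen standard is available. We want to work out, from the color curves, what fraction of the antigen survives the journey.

If fraction f survives, reaching the curve's midpoint takes 1/f times as much vaccine. Thus f = reference midpoint/sample midpoint, provided shapes match. With poliovirus-like particles, thimerosal lowers the maximum and changes the slope unheated, perhaps by acting on coating antigen or antibody, or alternatively on the particles, though simple epitope loss would raise the signal.

Check this vaccine by comparing antigen-free placebo and unwarmed doses with and without thimerosal. If placebo signal drops, try an identically formulated refrigerated reference, whose own damage goes uncounted. Adopt it only at 80–120% recovery and relative standard deviation within 20%.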